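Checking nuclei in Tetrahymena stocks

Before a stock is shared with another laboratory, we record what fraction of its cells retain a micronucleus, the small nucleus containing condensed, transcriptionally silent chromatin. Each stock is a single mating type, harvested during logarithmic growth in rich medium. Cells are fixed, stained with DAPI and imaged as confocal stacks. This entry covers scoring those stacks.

DAPI gives a misleading impression in the Pdd1p bodies of developing macronuclei during conjugation. Those bodies look dim although they probably concentrate DNA, so they are assessed with an anti-DNA antibody and supporting FISH. A growing culture of one mating type has no developing macronuclei, and its micronuclei stain brightly. Use DAPI as usual.

1. Select intact cells that lie entirely within the stack, because a cropped cell may appear to lack a nucleus.
2. Confirm that the macronucleus is clearly stained, which shows that dye entered the cell.
3. Look through every plane for a small, bright nucleus near the macronucleus. A projection can merge the two.
4. Score dividing cells separately, because the micronucleus changes shape and position as it divides.
5. Divide the number of cells with a micronucleus by the number scored, so that stocks can be compared as fractions.
6. If micronuclei seem to be missing, repeat the stain beside a stock known to have them. This distinguishes true loss from a poor preparation.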